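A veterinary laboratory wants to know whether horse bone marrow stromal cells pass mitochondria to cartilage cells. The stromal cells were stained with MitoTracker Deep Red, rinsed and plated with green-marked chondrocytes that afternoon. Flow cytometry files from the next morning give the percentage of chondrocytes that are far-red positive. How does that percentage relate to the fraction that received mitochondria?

A chondrocyte can turn positive by receiving labeled mitochondria or by absorbing free dye into its own. Let T be the fraction receiving mitochondria and L the chance of turning positive through dye alone. Treating these as independent and ignoring autofluorescence, the positive fraction is

P = T + (1 − T)L.

Thus P approximates T only when L is much smaller than T. Free dye reaches every recipient, so it can overwhelm rare transfer.

Now consider what sets L. Rinsing removes dye outside the donors, but they keep releasing dye from within. That release declines with time, so same-day mixing exposes recipients to the worst of it. The donors should therefore spend about a day in dye-free medium first.

1. Stain attached donors in a T75 flask for 20 minutes at 37°C with 100 nM dye in 10 mL complete medium.
2. Remove external dye with a thorough PBS rinse and five 10 mL medium washes.
3. **Rest them in 12 mL dye-free medium for 24 hours, or at least overnight.** Keep the interval fixed.
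4. Remove released dye by discarding the medium, rinsing with PBS, trypsinizing, neutralizing, pelleting and washing twice in 10 mL medium.
5. Count and mix 1:1 with marked chondrocytes.

To estimate leakage, always culture some donors above chondrocytes in a 0.4 µm insert for the whole assay. Subtract the percentage positive with unstained donors from that with stained donors. Evidence for 24 hours is limited to microscopy of few cell types, so compare rests of 1, 6, 16 and 24 hours on your cytometer. Choose one giving near-zero background, an unshifted recipient median and bright donors.

The insert misses dye crossing cell contacts. Look for discrete, moving mitochondria inside chondrocytes by confocal time-lapse imaging, and confirm with a mitochondrially targeted fluorescent protein.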